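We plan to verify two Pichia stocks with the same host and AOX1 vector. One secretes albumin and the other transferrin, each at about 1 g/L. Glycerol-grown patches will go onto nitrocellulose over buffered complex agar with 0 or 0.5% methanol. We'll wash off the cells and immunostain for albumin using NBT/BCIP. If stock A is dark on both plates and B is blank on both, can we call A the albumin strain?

Cell phosphatases are the usual worry with this substrate, but you are washing the cells away, and B shares the same host.

The more interesting feature is signal from a system that is supposed to be idle. Residual activity can look like full activity when capacity is high and detection sensitive. Strong AOX1 secretors can indeed stain completely without methanol, probably because modest derepression saturates the blot. That misleads anyone who needs the uninduced patch to be a blank or wants to measure induction.

Your question is only which stock carries the albumin gene. However much a promoter leaks, it cannot make albumin in a strain without that gene, and your conclusion rests on A against B. So yes, label A as the albumin strain and carry on.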